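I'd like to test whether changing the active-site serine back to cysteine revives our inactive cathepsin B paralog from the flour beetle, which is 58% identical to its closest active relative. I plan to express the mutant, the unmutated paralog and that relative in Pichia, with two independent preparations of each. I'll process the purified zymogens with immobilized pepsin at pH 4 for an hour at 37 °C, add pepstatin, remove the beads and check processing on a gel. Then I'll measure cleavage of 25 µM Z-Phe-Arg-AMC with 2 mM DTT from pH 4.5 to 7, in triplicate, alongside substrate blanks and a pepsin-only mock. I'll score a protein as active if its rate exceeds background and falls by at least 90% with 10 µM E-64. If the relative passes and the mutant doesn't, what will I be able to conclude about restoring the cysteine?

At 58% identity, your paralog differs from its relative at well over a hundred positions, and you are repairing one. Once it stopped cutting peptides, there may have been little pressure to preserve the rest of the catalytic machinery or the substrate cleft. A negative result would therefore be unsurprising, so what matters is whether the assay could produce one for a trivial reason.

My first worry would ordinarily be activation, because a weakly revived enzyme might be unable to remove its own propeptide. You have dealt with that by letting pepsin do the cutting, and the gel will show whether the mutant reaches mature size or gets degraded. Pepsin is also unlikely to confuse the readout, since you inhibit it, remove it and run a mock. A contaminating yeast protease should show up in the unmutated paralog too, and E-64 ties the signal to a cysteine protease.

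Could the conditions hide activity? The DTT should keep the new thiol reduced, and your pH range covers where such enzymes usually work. But must a revived paralog behave like its relative in every other respect? Your scoring rule assumes so. E-64 needs to fit the cleft before it reacts with the cysteine, and those other substitutions could weaken its binding. A mutant that clearly cleaved substrate but was only half inhibited would be called inactive. The hour of warm processing is another risk, because a poorly stable enzyme could switch on and consume itself before you measured anything. A gel taken afterward would show the loss but not the earlier activity.

You therefore couldn't conclude from that outcome that the repair had failed. Run a pepsin time course at room temperature, beginning within a few minutes, assay each stopped sample immediately, and adopt the time that gives the highest rate. Score rescue as reproducible cleavage by the mutant with none above background from the matched unmutated paralog or the mock, checking on your gel that the unmutated protein was processed and survived. Measure E-64 sensitivity as a property of the enzyme, without requiring it for a pass.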